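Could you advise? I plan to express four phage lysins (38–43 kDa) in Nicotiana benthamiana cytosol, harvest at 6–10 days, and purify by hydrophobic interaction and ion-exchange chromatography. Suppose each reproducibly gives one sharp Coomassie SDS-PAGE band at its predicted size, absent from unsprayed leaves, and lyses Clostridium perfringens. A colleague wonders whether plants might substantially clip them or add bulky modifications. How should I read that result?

A single sharp band at the predicted size, absent from unsprayed leaves and accompanied by lytic activity, indicates that each lysin is being recovered essentially intact.

For your colleague's concern to overturn that, a substantial change would have to escape the gel. At 38–43 kDa, SDS-PAGE should reveal shifts of roughly 2–3 kDa. Losing a domain would remove considerably more, partial clipping would give extra bands, and one ubiquitin would add about 8.5 kDa. Heavy glycosylation would usually slow or smear the band, and cytosolic proteins do not pass through the secretory pathway where those glycans are added. Clipping and additions that happen to cancel in all four proteins are not credible. The gel could miss the removal of a few residues or an N-terminal acetylation, but those are far smaller than the changes in question.

The straightforward reading holds: your purified lysins are active and essentially full length, with no sign of substantial clipping or bulky modification, and you can proceed with characterising their antibacterial activity.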